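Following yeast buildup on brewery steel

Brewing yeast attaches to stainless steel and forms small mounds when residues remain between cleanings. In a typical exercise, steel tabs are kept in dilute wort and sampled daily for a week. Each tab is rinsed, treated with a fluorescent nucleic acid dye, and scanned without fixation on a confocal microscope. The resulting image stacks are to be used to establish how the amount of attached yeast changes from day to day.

The customary calculation is foreground voxels × voxel volume ÷ imaged area, but it counts only yeast that lights up. If dye reaches just the outer cells of a mound, the largest mounds lose the most signal, and continued growth can resemble a plateau. Plenty of bare steel is no safeguard, because the cells are concentrated in the mounds.

Whether a particular yeast behaves this way must be checked directly. Begin with the oldest growth, raising dye concentration or staining time until interiors brighten no further, and monitor background on sterile tabs. On every sampling day, view the largest mounds in XZ and YZ.

Use part of each tab for an independent count. Detach the yeast, confirm that clumps have dispersed, and calculate cells per area as concentration × suspension volume ÷ sampled area. When counts rise but hollow mounds yield constant biovolume, take the trend from the counts.

For hollow mounds, report the original biovolume as a minimum, alongside a value obtained by filling their outlines in each slice. Filling may include true cavities, so validate it against the counts.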